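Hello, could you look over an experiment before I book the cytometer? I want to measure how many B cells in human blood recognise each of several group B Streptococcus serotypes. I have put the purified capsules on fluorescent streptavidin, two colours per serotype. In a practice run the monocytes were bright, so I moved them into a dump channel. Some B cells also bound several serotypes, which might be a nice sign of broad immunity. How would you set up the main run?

Bright monocytes alongside B cells that bind several serotypes point to the sialic acid these capsules share. It binds Siglecs, apparently on some B cells too, and dumping monocytes, adding a decoy or requiring two colours will leave those cells behind.

My plan is to treat cells with unlabelled anti-Siglec-9 at 10 µg/mL, add the probes, and count only those displaying their serotype's exact pair. The block has little published support, so include an untreated half. Broad binders should shrink while single-serotype cells remain. Tally the surviving broad binders separately as possibly genuine.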